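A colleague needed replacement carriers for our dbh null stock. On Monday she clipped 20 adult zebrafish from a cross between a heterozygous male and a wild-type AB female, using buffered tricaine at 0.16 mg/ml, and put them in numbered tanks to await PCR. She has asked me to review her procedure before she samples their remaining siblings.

Using 0.16 mg/ml is standard, and its weakness is that it often kills adult dbh−/− fish. Any ungenotyped group that might include them therefore needs 0.08 mg/ml from the first animal. Here, however, the mother was wild type, so every offspring has at least one working copy of dbh. Wild-type fish take the ordinary dose, and no difficulty has been reported in heterozygotes. Her procedure is appropriate. She should finish the siblings at 0.16 mg/ml, watch their recovery as always and expect roughly half to be carriers.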